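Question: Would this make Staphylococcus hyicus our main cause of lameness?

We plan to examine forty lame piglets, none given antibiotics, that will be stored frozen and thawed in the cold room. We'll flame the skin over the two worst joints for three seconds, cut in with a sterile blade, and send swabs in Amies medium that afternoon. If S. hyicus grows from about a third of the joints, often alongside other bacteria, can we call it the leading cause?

Best answer: The usual worry is that treatment has suppressed the real culprit, but your piglets will have had none.

I would look at the route in. You are reaching a clean interior through a dirty, uneven surface that gets only a moment's treatment. Whatever survives there can travel inward with the instruments, and a culture can't tell you where it started.

Your surface is piglet skin, where hair and creases probably protect bacteria from the flame. Freezing and thawing may also let them penetrate and multiply. S. hyicus lives on skin as well as causing arthritis, so you would tend to overstate its role, while mixed growth could conceal a streptococcus. That result wouldn't support your conclusion.

Clean off the dirt and apply 70% alcohol before flaming. Let it evaporate, move the bottle and wipes away, then flame for 2–4 seconds and incise with a fresh blade. Keep the swab off the cut edges. The evidence for adding alcohol is limited, but it appears to roughly halve mixed cultures, which still leaves about three in ten. So swab a normal-looking opposite joint first in each piglet that has one. If S. hyicus is about as frequent in those as in the diseased joints, its presence alone says little.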